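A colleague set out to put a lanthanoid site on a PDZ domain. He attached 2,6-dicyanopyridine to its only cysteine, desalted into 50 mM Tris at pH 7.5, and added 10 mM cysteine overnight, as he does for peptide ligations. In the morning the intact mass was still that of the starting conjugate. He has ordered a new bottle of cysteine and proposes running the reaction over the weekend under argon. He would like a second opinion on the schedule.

An unchanged mass arises when neither nitrile on the pyridine has condensed with cysteine. Attachment of the ring contributes 127 Da, and each subsequent condensation contributes 104 Da, so the protein passes through +127 and +231 on its way to +335 Da. Those last two steps are much slower than peptide ligations would suggest, and they are sensitive to salt. With dilute cysteine and no NaCl, remaining at +127 is expected even with fresh reagent. Adding salt alone would probably leave him at +231.

Argon and a weekend therefore miss the likely cause. He needs **300 mM NaCl and fifty times as much cysteine**.

His attachment chemistry can stay. For new material, he should reduce the protein, clear the reductant, and hold 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C and pH 7.5, always using a well-exposed cysteine. The desalting buffer should then be 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. His present sample needs the salt added directly.

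Next he should assemble 50 µM conjugate, 0.5 M cysteine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, all as final concentrations, and set the pH to 7.5. The TCEP guards against cystine precipitate. After 30 minutes at 25 °C, he should look for +335 Da.

Only then should he lower the salt for NMR. The tag absorbs at 280 nm, so he must increase the extinction coefficient by 6850 M⁻¹ cm⁻¹ or he will overdose the metal. About 0.6 lanthanoid ions per tag is appropriate, as a much larger dose can broaden lines and bring protein out of solution.

Support for the salt effect rests on one small protein, so its strength here is uncertain. Should the domain tolerate the mixture poorly, time courses at a few NaCl and cysteine levels will show how far he can reduce them.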